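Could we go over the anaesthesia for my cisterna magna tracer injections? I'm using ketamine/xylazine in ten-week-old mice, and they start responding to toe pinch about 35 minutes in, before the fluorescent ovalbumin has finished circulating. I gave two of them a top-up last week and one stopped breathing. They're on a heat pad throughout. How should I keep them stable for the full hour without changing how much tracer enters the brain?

Give a small ketamine-only top-up before they lighten. Surgical anaesthesia often wears off around 35 minutes, and if your top-up contained xylazine, accumulation is the likeliest reason for the arrest, because it outlasts ketamine and depresses breathing and heart rate.

After a typical induction of 100 mg/kg ketamine and 10 mg/kg xylazine IP, give about 25 to 30 mg/kg ketamine at 25 to 30 minutes. Check toe pinch every five minutes, and repeat only if it returns. Dilute for accurate dosing, and place an IP line beforehand so you needn't disturb the cannula.

Hypoxia is the next suspect, so supply oxygen by nose cone and monitor breathing and saturation. Check that neck flexion isn't obstructing the airway, and keep rectal temperature near 37°C, since a pad alone doesn't guarantee that. Have atipamezole ready (1 mg/kg) for rescue, and exclude any rescued animal.

No regimen is guaranteed to leave influx unchanged, so use the same schedule in every group and pilot it in a few mice, comparing with your earlier brains. Avoid switching to isoflurane midway, as it tends to reduce influx. If ketamine alone is insufficient, try a slow infusion or a 30-minute circulation for all animals. Agree the change with your vet, and mention last week's arrest.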